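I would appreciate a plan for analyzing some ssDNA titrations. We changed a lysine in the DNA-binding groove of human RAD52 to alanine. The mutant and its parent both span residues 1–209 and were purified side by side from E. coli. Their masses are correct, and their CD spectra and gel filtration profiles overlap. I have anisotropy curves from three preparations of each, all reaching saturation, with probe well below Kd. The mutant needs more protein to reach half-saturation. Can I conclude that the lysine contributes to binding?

Both constructs end at residue 209, so you are working with the isolated N-terminal domain, which forms only closed rings. With full-length RAD52 or shorter C-terminal deletions, preparations can contain varying proportions of open and closed rings, and the weaker binding of closed rings can masquerade as a mutant defect. Reports of that mixture vary by lab, so check by cation exchange and electron microscopy if you move to longer constructs. Here you are already comparing like with like, and the ordinary analysis applies.

1. Express protein concentration in the same units for both constructs, and state whether you mean subunits or rings.
2. Confirm that total fluorescence stays steady through each titration, correcting the anisotropy if it does not.
3. Fit each preparation separately with the same binding model, and inspect the residuals.
4. Report the ratio of apparent Kd values, with uncertainty from the independent preparations.

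If the shift clearly exceeds the variation between preparations, conclude that the lysine contributes to ssDNA binding by this domain. No extra separation is needed.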